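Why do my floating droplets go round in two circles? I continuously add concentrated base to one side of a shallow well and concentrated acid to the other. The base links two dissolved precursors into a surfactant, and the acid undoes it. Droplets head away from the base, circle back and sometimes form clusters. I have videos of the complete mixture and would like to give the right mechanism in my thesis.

Your videos cannot settle that yet. Outward flow resembles Marangoni spreading, but molar acid and base can set up two vortices in a layer about a millimetre deep when no surfactant forms. Their density differences offer a possible cause, with a speed near Δρgh³/(48μL) for depth h, width L and viscosity μ. That can approach a millimetre per second.

Leave both feeds running at the usual rate and depth, and make two control wells, each missing a different precursor. Simply feeding water is not enough, as it changes density and chemistry simultaneously.

Ask two things of each well: how fast does it circulate, and do droplets cluster? If both controls circle but neither clusters, the circling does not need your surfactant and the clustering does. Any extra speed in the full mixture may still be its doing.

To test buoyancy, bring feeds and bath to equal density with a barely surface-active additive and look for slowing.

This concern is smaller for dilute feeds or much thinner films, and a brief surge after one dose of base can really be surfactant-driven.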